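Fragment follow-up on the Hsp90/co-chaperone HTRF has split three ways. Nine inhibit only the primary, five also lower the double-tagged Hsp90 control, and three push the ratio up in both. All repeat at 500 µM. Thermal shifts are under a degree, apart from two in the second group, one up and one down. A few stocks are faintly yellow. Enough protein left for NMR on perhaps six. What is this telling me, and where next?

The nine primary-only fragments are your best candidates, but keep the five for now. They may disrupt detection, but your control contains Hsp90, so real binders could lower it too, possibly by altering self-association. The three probably fluoresce or attenuate the donor, inflating the ratio. Small thermal shifts are normal for fragments, and the two larger ones don't establish specific inhibition.

1. Check raw 620 and 665 nm counts and compound absorbance, since yellow compounds can absorb excitation light.
2. Titrate the nine and the five from fresh stocks against both assays and a matched tag-only control with 0.01% Triton X-100. Drop any that are insoluble, detergent-sensitive or similarly potent against tags alone.
3. Take the best six across both groups into STD or WaterLOGSY NMR with about 10 µM protein, 500 µM fragment and protein-free controls. Include the stabiliser if it survives. The destabiliser may be unfolding Hsp90.

Pooling fragments with distinct resonances stretches your protein. Adding ADP afterwards helps identify nucleotide-site binders.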